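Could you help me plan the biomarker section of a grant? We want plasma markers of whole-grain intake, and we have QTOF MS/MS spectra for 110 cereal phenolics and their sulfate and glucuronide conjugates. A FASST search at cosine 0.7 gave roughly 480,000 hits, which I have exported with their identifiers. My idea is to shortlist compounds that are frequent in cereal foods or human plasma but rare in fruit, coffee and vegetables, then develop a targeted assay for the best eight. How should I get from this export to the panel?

Your shortlist depends on both "frequent" and "rare" being right, and the export cannot yet support either. FASST compares reduced versions of spectra, which probably conceals conflicting peaks. Bad matches could make a useless marker look common in plasma, or make a specific one appear in coffee. Most hits may fail on raw data, although the loss for phenolics is uncertain until you measure it. Sampling mirror plots cannot fix a table this large.

1. Collect the original spectrum for every hit through a spectrum resolver, or by scan number from downloaded files. Leave out those you cannot obtain.

2. Put your main effort into recalculating all the scores from unfiltered peak lists. Match peaks one-to-one, within 0.02 Da for high-resolution scans. With identically scaled intensities a and b, use cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²). Sum the numerator over matched peaks and the denominator over all peaks, including unmatched ones.

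3. Accept hits exceeding 0.7 with a minimum of three matched ions, and refine these settings by viewing marginal cases. Some sulfates may give just two ions and need manual assessment.

4. Tabulate the proportion accepted per compound. Uneven losses can change the shortlist, so do not discount all counts equally.

5. Run your 110 spectra against established libraries with the same settings, excluding putative records. Label each match as the same compound, an equivalent ion, an isomer or another structure. Quote the percentage of accepted hits whose query has either of the last two labels. It gives only minimum ambiguity, so do not call it a false discovery rate.

6. Now add the metadata and calculate the proportion of samples positive in each category. Compare with your original pattern, and check whether food and plasma differences reflect the instruments used. Noisy or mixed spectra can hide real compounds, so test apparent absences directly in those foods.

7. Pick your eight and verify them in plasma beside standards under identical conditions, aiming for retention times within 0.1 minutes and, if available, collision cross sections within 2%.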